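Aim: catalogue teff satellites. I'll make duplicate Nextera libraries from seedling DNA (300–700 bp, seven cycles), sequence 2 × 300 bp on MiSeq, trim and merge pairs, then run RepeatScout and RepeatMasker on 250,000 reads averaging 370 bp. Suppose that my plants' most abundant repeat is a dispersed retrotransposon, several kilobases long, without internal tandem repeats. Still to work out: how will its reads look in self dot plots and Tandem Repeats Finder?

The reads should show just the main diagonal in self dot plots, without a ladder of parallel lines, and Tandem Repeats Finder should report no satellite-like array.

Both methods look for repetition within a read. Each 370 bp read covers a small part of one element, and the other copies lie elsewhere in the genome. Even the two long terminal repeats, if present, are too far apart to share a read.

Could library preparation make it look tandem? That would require the same segment to be duplicated within many reads. Nextera has no ligation step to concatenate fragments, and seven PCR cycles should yield few chimeras. PCR duplicates are separate reads, so they leave a self plot unchanged. A rare faulty merge wouldn't give a consistent period across both libraries.

The element will therefore rank first by RepeatMasker read coverage, with reads tiling along its RepeatScout consensus or fragments of it, but will test negative for tandem structure. I'll classify it as dispersed and leave it out of the satellite catalogue.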